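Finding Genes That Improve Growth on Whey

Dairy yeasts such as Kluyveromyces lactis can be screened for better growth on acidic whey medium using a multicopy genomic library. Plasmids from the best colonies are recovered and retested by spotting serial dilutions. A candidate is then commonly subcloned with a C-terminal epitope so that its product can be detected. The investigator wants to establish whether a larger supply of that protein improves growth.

Agreement between the library clone and the tagged subclone does not settle this question. Genomic fragments can break within coding regions, leaving the ribosome to continue into vector sequence. The resulting protein has a foreign end, as does the tagged protein, and either may have an effect that the natural form entirely lacks.

Validation therefore starts with sequencing both boundaries of the insert. Confirm that the candidate has its own start and stop codons. Where its frame crosses into the vector, translate as far as the first stop and treat the product as a mutant, however small the change.

The decisive test uses the whole wild-type gene, without a tag, in the original vector and with its native promoter and 3′ UTR. Plate this together with the library clone, tagged subclone and empty vector. A similar growth benefit supports a dosage effect. If there is none, reconstruct the library variant and test an unrelated extension, holding regulatory sequences constant.

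The frequency of such terminal effects is unknown, so each candidate needs its own comparison.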